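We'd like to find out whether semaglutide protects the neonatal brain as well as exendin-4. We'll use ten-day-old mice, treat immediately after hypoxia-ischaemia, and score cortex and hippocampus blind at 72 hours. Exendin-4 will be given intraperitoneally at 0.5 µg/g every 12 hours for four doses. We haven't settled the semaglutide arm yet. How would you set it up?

You're adding a newcomer to a test built around an established candidate, and it will be tempting to copy the settings across. That tends to underrate the newcomer, whose needs may lie elsewhere. Fungal geneticists meet this with taped plates: normal Aspergillus fruits on them, but one mutant looks nearly sterile and does much better on deep, unsealed agar, probably because of aeration.

Your equivalent of the tape would be 0.5 µg/g. Injured pups tolerate that much exendin-4, but the same amount of semaglutide can leave them hypoglycaemic from 30 minutes to at least 24 hours, with more deaths. Nobody knows why the drugs differ. The hypoglycaemia probably conceals protection, and you might end up blaming poor entry into the brain.

Give semaglutide its own titration, using single injections because it is long-acting. Span roughly 0.1–0.5 µg/g, and include 0.25 µg/g with glucose support, which can protect about as well as exendin-4, though the evidence is limited. Sample blood glucose in injured pups beforehand and at 30 minutes, 2 hours and 24 hours. Start oral glucose at 2 mg/g, measure again to see whether more is needed, and include a vehicle-plus-glucose group. Take forward a dose that protects with normal glucose and no extra deaths.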